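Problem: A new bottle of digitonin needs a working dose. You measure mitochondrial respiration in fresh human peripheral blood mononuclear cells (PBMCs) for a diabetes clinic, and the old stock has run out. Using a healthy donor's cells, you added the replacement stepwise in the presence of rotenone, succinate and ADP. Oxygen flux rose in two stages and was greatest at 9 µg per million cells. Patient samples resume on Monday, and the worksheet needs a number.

Choose the dose from complete runs in which uncoupled capacity (E) about equals ADP-stimulated capacity (P) and both stay high. Treat 9 µg only as a ceiling. PBMCs respond biphasically to this titration, and the peak dose is enough to depress E later in a full assay.

1. Obtain healthy control cells within 24 hours of collection. Match the clinic's delay, because stored cells are more sensitive to digitonin.
2. Fill 2 mL chambers with at least 5 million cells/mL.
3. Assign one dose to each chamber, such as 2, 3, 4, 5 or 6 µg per million cells. The best usually lies between 3 and 6.
4. Add it with pyruvate and malate, and allow about 15 minutes.
5. Add ADP, glutamate and succinate, and read P.
6. Titrate FCCP in small steps, and read E. Leave out oligomycin or keep it at or below 50 nM, since it can lower E.
7. Add rotenone and antimycin A, and subtract the remaining rate from P and E.
8. Keep the dose with E/P closest to 1 among those that preserve high rates.

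E above P suggests too little detergent, because FCCP enters cells that ADP cannot. E below P suggests too much, once FCCP overshoot is excluded, because the chain's true capacity cannot be less than the flux it just carried. If both rates are down against lower doses, reject that dose however good its ratio.

Afterward, flag runs with E/P or P/E under 0.8 and report any exclusions. Retest unusual patients at neighboring doses, since disease may truly limit phosphorylation.

This guidance rests on limited evidence from one laboratory, and the mechanism is unknown, so confirm your choice with another healthy donor. A normal cytochrome c test has not been shown to exclude an overdose.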